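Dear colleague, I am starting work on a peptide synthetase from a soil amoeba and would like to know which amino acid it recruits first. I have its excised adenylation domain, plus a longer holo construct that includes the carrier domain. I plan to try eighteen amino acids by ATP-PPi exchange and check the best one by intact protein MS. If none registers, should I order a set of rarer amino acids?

Exchange counts come from the reverse reaction, and a working domain can give none, as happens in a fungal glycine-activating module. Rescreen blanks by hydroxylamine trapping, which needs only forward adenylation. Incubate 10 µM enzyme, 5 mM substrate, 10 mM ATP, 15 mM MgCl2 and 150 mM hydroxylamine (pH 8.0, 30 °C, 16 h). Add acidic ferric chloride, centrifuge and read at 540 nm against blanks.

Excess substrate makes that fungal module attach several residues, hiding the single-residue shift, so run MS with both two equivalents and excess. Rescreen your eighteen before ordering anything rarer.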